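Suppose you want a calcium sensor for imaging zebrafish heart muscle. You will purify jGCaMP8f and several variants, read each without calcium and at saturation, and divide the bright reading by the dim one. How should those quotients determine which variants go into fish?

The dim reading depends on magnesium. At 2 mM, magnesium brightens calcium-free jGCaMP8f roughly fourfold and leaves saturation unchanged. Since range = saturated/calcium-free fluorescence, about a quarter of the range survives. F366H and F366A keep much more, so omitting magnesium understates their lead and can make them look marginal.

That is established for purified protein, and is something to anticipate in fish. Purified ranges do not predict every cell type's response, and whether magnesium explains F366H's cellular advantage is unsettled. Therefore, shortlist on ranges measured with 2 mM MgCl₂, then choose by imaging heart muscle.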